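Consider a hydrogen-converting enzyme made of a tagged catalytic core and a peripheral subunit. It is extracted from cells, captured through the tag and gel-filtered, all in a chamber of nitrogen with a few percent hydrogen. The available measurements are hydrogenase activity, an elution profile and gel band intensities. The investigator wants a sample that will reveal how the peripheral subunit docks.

Interface signal scales with N × f, where N counts recovered cores and f is the fraction carrying the subunit. Activity scales with N × a, where a is the fraction with working active sites. High activity therefore does not establish f.

Excluding oxygen protects a, but reduction by hydrogen may lower f. For FdhF in E. coli formate hydrogenlyase, f approaches zero under hydrogen, while air preserves some binding and sacrifices activity. Study that interface in air.

Because the mechanism and its generality are unproven, test other enzymes by purifying one batch both ways with matched lysis and buffers. Choose the higher peripheral-to-tagged subunit ratio.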